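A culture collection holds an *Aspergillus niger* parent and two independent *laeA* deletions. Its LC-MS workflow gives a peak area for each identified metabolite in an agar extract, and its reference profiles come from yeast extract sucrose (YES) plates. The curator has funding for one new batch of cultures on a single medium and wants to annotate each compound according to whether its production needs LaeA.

Start with what produces a peak. As a bookkeeping model, let L be the area contributed by production that needs LaeA, and B the area from production that proceeds without it. Both depend on the medium.

The parent gives P = L + B, and the deletion gives M = B. Their ratio is therefore M/P = B/(L + B).

Choosing the most productive medium favors a large L + B. Detecting a loss, however, requires a measurable P and a small B relative to L. When B dominates, the ratio approaches one, however precise the instrument is.

For asperrubrol, atromentin and JBIR86, B is substantial on YES, for unknown reasons. On Czapek yeast autolysate (CYA) agar it is negligible, while P remains measurable. CYA also supports nearly as many compounds, so it is the better single medium. The procedure follows from this.

1. Prepare CYA with 30 g sucrose, 5 g yeast extract, 3 g NaNO₃, 1 g K₂HPO₄, 0.5 g KCl, 0.5 g MgSO₄·7H₂O, 10 mg FeSO₄·7H₂O, 10 mg ZnSO₄·7H₂O, 5 mg CuSO₄·5H₂O and 15 g agar per liter.
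2. Grow replicates of all three strains in darkness for seven days at 25 °C.
3. Extract three plugs per plate in ethyl acetate, dichloromethane and methanol. Dry, redissolve in methanol and measure.
4. Calculate M/P. A value near zero indicates a requirement, and a value near one means LaeA is dispensable on this medium. If both areas are zero, the compound is untested.
5. Record increases and mutant-only peaks separately, because this simple model omits repression.
6. Require both deletions to agree. Measure pH too, and repeat at controlled pH if impaired acidification might explain a hit.

Because L and B vary with the medium, every annotation must specify it. Support for this pattern is limited to one lineage and one incubation time, and a later YES batch would check it in these strains.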